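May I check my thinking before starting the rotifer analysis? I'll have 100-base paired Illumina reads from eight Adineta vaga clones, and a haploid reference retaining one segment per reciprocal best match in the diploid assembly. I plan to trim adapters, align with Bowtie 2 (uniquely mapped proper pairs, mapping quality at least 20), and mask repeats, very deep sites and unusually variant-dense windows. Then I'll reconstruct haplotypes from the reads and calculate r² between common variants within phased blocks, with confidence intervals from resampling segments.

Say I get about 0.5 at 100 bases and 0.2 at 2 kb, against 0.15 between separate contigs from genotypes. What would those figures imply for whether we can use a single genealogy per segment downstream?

If each segment had one genealogy, I'd expect r² to be independent of distance, so I need to see whether anything else could turn 0.5 into 0.2.

I'll start with the sampling floor. Eight unrelated genotypes give roughly 1/7, or 0.14, so 0.15 between contigs is essentially background. Sixteen haplotypes have a floor nearer 0.07, so I wouldn't treat 0.2 as complete decay. That mismatch leaves the decline within blocks intact.

Then there is phasing, since fragments span a few hundred bases and 2 kb requires chaining them. Losing 60% of r² would need roughly a fifth or more of the clones misphased, or a few percent error per link over ten links. With reasonable depth I'd expect well-supported links to do much better, and unbridged gaps to end blocks. Plotting unphased genotype r² against distance would confirm this cheaply.

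I'd therefore read these figures as real breakdown of linkage over hundreds of bases to a couple of kilobases, and I would not assume one genealogy per segment. Use local trees on short intervals screened for four-gamete conflicts, or methods allowing recombination. Gene conversion could produce the decline without sex, but it would break the single-tree assumption too.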